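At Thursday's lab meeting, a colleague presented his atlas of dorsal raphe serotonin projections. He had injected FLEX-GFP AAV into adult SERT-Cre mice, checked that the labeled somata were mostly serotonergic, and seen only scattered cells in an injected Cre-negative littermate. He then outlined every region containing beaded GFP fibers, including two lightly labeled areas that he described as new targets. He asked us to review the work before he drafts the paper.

The outlines are still candidates, because nothing yet identifies the axons inside them. FLEX expression can escape Cre control, and about two thirds of dorsal raphe neurons are non-serotonergic. His checks can reveal such leak, but cannot say whose axons reach a given area.

He should allow for roughly one to ten stray ascending axons per hundred. That estimate rests chiefly on lox-stop-lox vectors and is uncertain for FLEX, but even a small share could account for his two new targets.

The essential revision is to label sections from every outlined region with chicken anti-GFP (1:1,000), goat anti-serotonin transporter (1:5,000) and rabbit anti-serotonin (1:5,000) for 48 hours at 4°C, followed by spectrally distinct secondaries. In 63×/1.4 confocal stacks, transporter or serotonin signal must stay with the GFP fiber from plane to plane. A region belongs in the atlas only once its axons meet that test.

He should also give the colabeled share of GFP length by region and mouse. Fibers showing GFP alone should be called unconfirmed, with nearby serotonin axons at equal depth serving as staining controls.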